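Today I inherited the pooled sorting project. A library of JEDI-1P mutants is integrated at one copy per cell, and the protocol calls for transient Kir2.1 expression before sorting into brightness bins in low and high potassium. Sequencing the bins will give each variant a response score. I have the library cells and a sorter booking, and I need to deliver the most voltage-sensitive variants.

My scores would partly measure resistance to Kir2.1. It dampens ASAP-type sensors even without conducting and moves their midpoints positive, whatever instrument reads them. Sorting more cells averages out uneven channel expression, but each mutant's own susceptibility remains, even after parent normalization.

I will therefore try Kir2.2, choosing its dose from resting potential measurements. Since I cannot assume it spares this library, I will patch the parent and several mutants over −120 to +80 mV with and without it. I will sort once amplitudes, midpoints and ordering agree closely.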